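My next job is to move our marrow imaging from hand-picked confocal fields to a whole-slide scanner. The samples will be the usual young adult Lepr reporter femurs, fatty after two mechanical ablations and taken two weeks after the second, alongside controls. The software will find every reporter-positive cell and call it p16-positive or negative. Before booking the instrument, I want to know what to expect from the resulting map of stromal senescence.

I should expect more p16 after injury, mainly in adipocytes, with limited stromal signal. Adipocytes formed from labeled stroma keep the reporter, so the software would put them on my "stromal" map. Scanning more area does nothing to correct that.

The scan needs perilipin and LepR channels. I will classify perilipin-outlined adipocytes apart from LepR-positive cells lacking perilipin, check the assignments by eye, and compare each class's p16-positive fraction with controls. If dropping adipocytes removes the rise, I will label the map as adipocyte-associated p16.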